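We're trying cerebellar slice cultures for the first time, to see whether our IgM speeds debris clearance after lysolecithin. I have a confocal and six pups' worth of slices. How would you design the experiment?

I'd compare your IgM with both vehicle and control IgM, splitting each pup's slices across conditions so that n is six pups. Control IgM may itself lower myelin uptake by cultured microglia. Whether it does in slices is uncertain, but it could make an inactive antibody look effective.

Assuming P10 to P12 mice, culture 300 µm sagittal slices on membrane inserts for a week. Apply 0.5 mg/mL lysolecithin for 16 to 18 hours, then wash. Add antibody only afterwards, so protection can't masquerade as clearance. Without dose data, start at 10 µg/mL, azide-free, with buffers matched.

With six good slices per pup, I'd allocate them this way:

- Fix one uninjured and one injured slice at washout to establish starting damage.
- Fix a vehicle, test and control IgM set at 48 hours, before remyelination complicates things much.
- Keep one spare.

Use spares to check injury and IgM penetration first, since such a large molecule may stay near the surface. With eight or more slices per pup, fix sets at 24 and 72 hours instead.

Stain for MBP, neurofilament and Iba1, adding CD68 if channels allow. Take three white matter z-stacks per slice at matched depths and settings, blinded. Your primary readout is MBP volume unassociated with axons and outside microglia, per tissue volume. MBP inside microglia supports engulfment, but can fall as digestion proceeds.

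Average fields and compare treatments within pups at a prespecified time. Judge faster clearance against vehicle, and specificity against control IgM. Keep slices on their cut-out membrane throughout staining, as they tear easily.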